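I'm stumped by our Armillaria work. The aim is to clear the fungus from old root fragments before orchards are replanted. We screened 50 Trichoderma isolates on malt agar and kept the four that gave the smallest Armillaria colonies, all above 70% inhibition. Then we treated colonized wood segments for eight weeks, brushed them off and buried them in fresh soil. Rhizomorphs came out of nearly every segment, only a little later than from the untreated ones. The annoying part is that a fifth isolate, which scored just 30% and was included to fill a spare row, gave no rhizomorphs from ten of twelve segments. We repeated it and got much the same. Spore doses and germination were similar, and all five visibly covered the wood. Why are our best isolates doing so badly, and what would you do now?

Your screen probably selected for the wrong trait. Colony size doesn't show survival, so a strong inhibitor can leave the fungus alive while a weak one kills it after it has spread. Malt agar rewards fast growth and diffusible inhibitors, whereas clearing wood requires getting past Armillaria's melanized pseudosclerotial layer and killing the mycelium inside. Your top four probably suppress it from the surface until brushed off. The fifth may be a better wood invader or mycoparasite. Alternatively, it persists after burial and suppresses rhizomorphs without killing.

I would make the fifth isolate your lead and proceed as follows:

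1. Test for kill first. Surface sterilize and split treated and untreated segments, then plate interior chips on malt agar with benomyl and streptomycin, so Trichoderma can't mask surviving Armillaria. Keep plates for four to six weeks.
2. Plate matching chips on Trichoderma selective medium. Trichoderma in the core without live Armillaria supports replacement, while recovering both suggests suppression or incomplete kill.
3. Rescreen all 50 on small, well colonized wood pieces, ranking by Armillaria regrowth after replating as in step 1. You may have passed over other good isolates. Use at least two Armillaria strains, since killing can be strain-specific. Include untreated pieces and a non-antagonistic fungus as baselines, because even an inactive neighbor can slow growth.
4. Test the winners on thicker, naturally infected roots in unsterilized orchard soil for six to twelve months, with susceptible bait plants such as strawberry.

Keep any remaining negative segments buried to catch late regrowth. If the fifth only suppresses, or fails in thick roots, try longer treatment combined with root removal and chopping the remainder to expose more wood.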